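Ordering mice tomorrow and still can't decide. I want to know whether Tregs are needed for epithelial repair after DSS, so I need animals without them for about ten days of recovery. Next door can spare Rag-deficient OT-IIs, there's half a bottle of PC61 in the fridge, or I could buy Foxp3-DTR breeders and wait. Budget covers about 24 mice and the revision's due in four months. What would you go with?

I'd go with Foxp3-DTR, but get adults from the supplier or a colleague. Breeding, ageing and the experiment would consume your four months. The Rag-deficient OT-IIs lack B cells and a normal T cell repertoire too, so you couldn't attribute anything to Tregs.

1. Use males around eight weeks old, or homozygous females, since the allele is X-linked. Allocate six each to DTR with toxin, DTR with PBS and wild type with toxin, leaving six to pilot your DSS and toxin lots.
2. Give about 2% DSS for five days. Start toxin at withdrawal, balancing groups by weight loss so that injury is comparable.
3. Try 25 micrograms/kg intraperitoneally on two consecutive days, then 10 micrograms/kg every other day, confirming depletion by Foxp3 staining.
4. Measure weight, colon length, ulcer area and Ki67. Aim for recovery day seven, with ten as the limit and humane endpoints agreed, because systemic autoimmunity increasingly confounds repair. Include depleted mice without DSS in the pilot to gauge that.

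If you can't get adults within about six weeks, use PC61 in wild types, at 250 to 500 micrograms at withdrawal and five days later, against an isotype control. Check that your bottle covers it. Depletion is partial and also hits activated effectors, so a negative result would mean little.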